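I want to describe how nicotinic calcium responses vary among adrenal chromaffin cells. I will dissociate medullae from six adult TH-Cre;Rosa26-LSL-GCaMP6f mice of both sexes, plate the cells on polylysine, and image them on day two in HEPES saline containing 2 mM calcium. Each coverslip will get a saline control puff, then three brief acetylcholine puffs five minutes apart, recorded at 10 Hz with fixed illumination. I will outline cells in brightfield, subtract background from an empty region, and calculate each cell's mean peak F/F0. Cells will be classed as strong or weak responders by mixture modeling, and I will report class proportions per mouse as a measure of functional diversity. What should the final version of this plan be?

For a weak response to mean weak nicotinic signaling, the outlined cell must be a chromaffin cell, contain working GCaMP, and respond through nicotinic receptors. My plan does not yet establish these things.

Some other concerns seem minor. Five minutes should allow substantial recovery from brief puffs, and any rundown will be visible across the three responses. The saline puff covers mechanical artifacts, 10 Hz is adequate for whole-cell calcium peaks, and reporting by mouse avoids treating cells as independent animals.

Brightfield outlining is more troubling. It can admit cortical cells and chromaffin cells that escaped recombination, which would both look like weak responders. F/F0 also cancels expression differences only when the baseline comes from the indicator. GCaMP6f is dim at rest, and subtracting an empty region leaves each cell's autofluorescence in the denominator, compressing responses most in poorly expressing cells. I do not know how large this effect will be, but it could create two convincing classes whose proportions track dissection quality or labeling. Saturating the sensor at the end would identify cells capable of reporting and give each its own scale.

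Acetylcholine also activates muscarinic receptors, which can excite mouse chromaffin cells and release stored calcium. Variation in that component could pass for nicotinic diversity, and nothing in my recordings would reliably separate the two.

I will keep the preparation and puff schedule, add 1 µM atropine to the bath and puff solutions, and finish every coverslip with ionomycin in high calcium, using exposure settings that leave room for that maximum. Cells without a clear ionomycin rise will be counted separately as unassessable. For the rest, I will divide the mean acetylcholine-evoked increase by the ionomycin maximum above baseline, which cancels steady autofluorescence, and fit the mixture to those values. If strong and weak classes persist, I will report their proportions per mouse; otherwise, I will describe a continuous distribution.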